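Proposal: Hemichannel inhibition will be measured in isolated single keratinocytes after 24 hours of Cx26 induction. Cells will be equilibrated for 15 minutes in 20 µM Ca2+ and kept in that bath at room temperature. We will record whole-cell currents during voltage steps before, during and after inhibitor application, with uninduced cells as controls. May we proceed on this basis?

Review: Current through gap junctions is no concern, as the cells have no neighbours. The low Ca2+ recalls assays in which a pretreatment opens channels but weakens the cellular response used to report them. In keratinocyte add-back imaging, 20 µM can remove a delayed wave, possibly store release, that supplies most of the integrated fluorescence.

For that to cost sensitivity, the measurement must depend on the wave. This one has no add-back, and the electrode measures membrane current directly, without any amplification by the cell.

Proceed with the bath as written. Apply identical voltage steps throughout, monitor seal and series resistance as usual, and report the reversibly inhibited current alongside that of uninduced cells.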